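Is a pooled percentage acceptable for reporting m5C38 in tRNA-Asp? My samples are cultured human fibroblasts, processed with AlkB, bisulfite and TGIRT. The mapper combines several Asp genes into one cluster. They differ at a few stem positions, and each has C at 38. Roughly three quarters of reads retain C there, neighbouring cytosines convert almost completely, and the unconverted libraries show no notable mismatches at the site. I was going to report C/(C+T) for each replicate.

Yes, that calculation is appropriate here.

Pooling becomes misleading when some expressed members encode U at the position where others encode C. A modified uridine, particularly acp3U around position 20, can pass through AlkB treatment and be read as C by TGIRT, imitating methylation. You said that each of your genes has C at 38, so no U-encoding transcripts are available to supply such reads or to dilute the signal. The differences in the stems do not alter that.

Count C and T at position 38 in each bisulfite replicate and calculate C/(C+T). You do not need to separate the genes, subtract a uridine background or rescale. Give the coverage, the spread between replicates and your conversion rate alongside the result.

The usual plausibility checks also support your reading. Position 38 is an established m5C site in tRNA-Asp, the surrounding cytosines convert, and the unconverted reads are clean. Report about 75% m5C38, stating that this is an average over the cluster's transcripts.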